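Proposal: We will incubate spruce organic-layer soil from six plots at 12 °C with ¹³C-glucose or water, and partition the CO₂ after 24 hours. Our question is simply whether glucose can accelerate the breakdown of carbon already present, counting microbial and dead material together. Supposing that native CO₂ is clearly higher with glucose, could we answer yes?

Review: The treatment could alter the step that generates the signal, which often misleads. Gut organoids from microbially colonised animals, for instance, may glow brighter because they activate more dye, although brightness is read as weaker dye export. In soil, glucose can reduce native respiration even as gross nitrogen mineralisation climbs, probably because microbes respire the sugar instead.

That bias leads to a wrong answer by concealing an increase, and your supposed result is an increase. Substitution may well occur, but it cannot create extra native CO₂. It would only mean that you had understated the response.

You could therefore answer yes for this interval. Partition the CO₂ as planned, subtract each plot's water control, and report the mean difference with its uncertainty across the six plots.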